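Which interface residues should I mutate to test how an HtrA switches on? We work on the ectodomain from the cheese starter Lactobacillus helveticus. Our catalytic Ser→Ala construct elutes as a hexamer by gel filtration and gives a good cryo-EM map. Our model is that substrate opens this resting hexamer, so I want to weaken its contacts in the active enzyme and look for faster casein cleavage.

First establish that the active enzyme has a hexamer to weaken. Inactivating the serine can make an otherwise monomeric HtrA assemble, and neither a good map nor refolding away bound peptides excludes that. The evidence comes from a single enzyme, so test yours. Purify the matching wild type, verify that it is uncleaved and active, and run it beside your construct at the same concentrations without substrate. If it is hexameric, proceed with interface design. If it is monomeric, your model has the wrong starting state, and you should ask whether substrate promotes assembly.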